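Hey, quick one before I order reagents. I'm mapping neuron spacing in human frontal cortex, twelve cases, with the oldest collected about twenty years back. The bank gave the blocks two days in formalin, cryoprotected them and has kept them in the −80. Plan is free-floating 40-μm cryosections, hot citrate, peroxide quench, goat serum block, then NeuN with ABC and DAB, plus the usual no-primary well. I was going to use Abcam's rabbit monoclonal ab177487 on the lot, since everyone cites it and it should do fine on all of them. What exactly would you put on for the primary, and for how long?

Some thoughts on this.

The twenty years catch my eye first, because NeuN staining can fade badly in archival human brain, even if labs report mixed results on this. That is mainly a problem of prolonged formalin exposure, though, and your blocks had only two days before cryoprotection and freezing. I would expect the epitope to have kept well at −80, so age alone gives me no reason to change antibodies.

Next I wonder what the processing might add. Hot citrate can expose endogenous biotin, which ABC would detect, but your no-primary well will reveal that, along with any peroxidase surviving the quench. Peroxide can damage some epitopes, but a brief quench is routine with NeuN. Goat serum suits a rabbit primary with a goat anti-rabbit secondary, and lipofuscin is much less troublesome with DAB than with fluorescence.

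Heat can also shrink or wrinkle floating sections, which matters when the measurement is spacing. With the same fixation and retrieval across cases, however, I would expect a largely shared change in scale. That leaves penetration, since unstained neurons in the middle of a section would inflate your distances. At 40 μm, with both faces exposed, detergent and a long incubation should handle it.

So I would order ab177487 and go ahead as planned. Put it on at 1:2,000 in PBS with 0.3% Triton X-100 and 2% normal goat serum for 48 hours at 4 °C, gently rocking, with about 500 μl per well in a 24-well plate. I am fairly confident in the antibody and less sure of the best dilution, so first try 1:1,000, 1:2,000 and 1:4,000 on spare sections from your oldest and newest cases. Use the most dilute one that stains small neurons clearly through the full depth for all twelve.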